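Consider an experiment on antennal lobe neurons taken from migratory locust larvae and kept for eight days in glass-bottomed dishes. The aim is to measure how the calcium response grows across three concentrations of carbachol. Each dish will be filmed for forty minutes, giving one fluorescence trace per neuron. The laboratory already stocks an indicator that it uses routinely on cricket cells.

Cultured locust neurons rapidly clear several common AM-ester dyes from their cytosol by sequestration and extrusion. A cricket protocol may therefore understate responses beyond repair. Choose Cal-520 AM, loading at 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3. Before comparing concentrations, confirm that 5 µM calcimycin, a receptor-independent ionophore, produces strong signals both early and late, using separate dishes. Otherwise, alter the loading or shorten the recording. Reports of dye failure are qualitative, so the stocked indicator can stay if it passes too.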